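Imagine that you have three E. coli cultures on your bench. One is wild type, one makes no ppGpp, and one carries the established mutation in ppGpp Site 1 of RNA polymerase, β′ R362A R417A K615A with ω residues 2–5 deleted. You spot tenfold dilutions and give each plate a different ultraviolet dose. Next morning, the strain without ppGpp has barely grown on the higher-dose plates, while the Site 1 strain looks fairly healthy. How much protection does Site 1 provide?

You get this pattern because of how the mutant was designed. Its residues were picked from low-resolution structures, and they mainly touch the phosphates. The hydrogen bonds that recognize guanine are still there. Perhaps ppGpp still binds, although plates cannot establish that. What matters is that this allele can make the main protective route look like a side road.

So begin with the best elongation complex structure, and sort the contacts into base, sugar and phosphate. You will see I619 packed against guanine, D622 and Q623 reading its pairing edge, and K615 touching the backbone. Change those four β′ residues to alanine and leave ω alone. That choice affects your answer more than anything else.

Next, show that binding is gone. Titrate purified wild-type and mutant elongation complexes against 0.1 µM radiolabeled ppGpp, and spot them onto nitrocellulose. Fit fraction bound = Bmax × C/(Kd + C), where C is complex concentration and Bmax is the plateau. Expect about 17 µM for wild type and too little binding to fit for the pocket mutant. The number is rough because complexes can precipitate above 12.5 µM.

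Now repeat your dose series. The pocket mutant should be nearly as sensitive as cells without ppGpp, although spots give no precise fold difference. A small gap at low doses hints at additional targets.

Could you simply have made a bad polymerase? It does run slightly faster and pause less. Put it into the ppGpp-null background, choose doses that leave survivors, and check that sensitivity does not increase. Confirm that ppGpp no longer enhances pausing in single-round transcription. Growth without amino acids and rRNA repression during starvation should persist, whereas the Site 2 mutant, β′ N680A K681A, should falter there and survive damage normally.

Finally, measure lesion removal within 40 minutes. Wait an hour, and the mutants will have largely caught up.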